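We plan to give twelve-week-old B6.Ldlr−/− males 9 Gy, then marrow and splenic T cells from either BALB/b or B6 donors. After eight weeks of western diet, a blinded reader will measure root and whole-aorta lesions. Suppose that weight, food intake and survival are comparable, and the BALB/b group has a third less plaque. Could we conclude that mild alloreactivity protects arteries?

Most referees would ask whether sick mice simply ate less fat, but comparable intake and weight would answer that. The harder problem is that you create the mismatch by exchanging one whole genome for another. Every other trait of the replacement comes along too, and the outcome reflects their sum, so a benefit from one can conceal damage from another.

Plaque macrophages will descend from the graft. BALB mice resist atherosclerosis and B6 mice develop it readily, which is probably why BALB/b grafts can produce smaller lesions even as their T cells enlarge them. Results elsewhere are inconsistent, so this needs testing in your hands. Still, your supposed result would fit harmful alloreactivity perfectly well, and you could say only that one graft gave less plaque than the other.

To learn what the alloresponse does, give five million BALB/b marrow cells with or without five million BALB/b T cells. Marrow alone causes little graft-versus-host disease, so it is a baseline with the right genetics. Protection would mean that adding T cells reduces plaque, whereas I would expect an increase. Transplant the equivalent B6 pair at the same time, and see whether the marrow-only groups already differ. Draw your conclusion from the BALB/b pair, using the B6 pair just to establish whether the T-cell effect depends on a mismatch.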